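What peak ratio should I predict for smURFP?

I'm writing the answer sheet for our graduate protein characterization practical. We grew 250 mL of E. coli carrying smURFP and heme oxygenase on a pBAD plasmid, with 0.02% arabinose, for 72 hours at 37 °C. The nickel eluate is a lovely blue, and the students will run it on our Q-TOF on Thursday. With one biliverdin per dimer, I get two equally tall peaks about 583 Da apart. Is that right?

Best answer: Keep the spacing, but predict that the lighter, unloaded peak will be roughly four times the heavier one. One biliverdin per dimer is neither guaranteed nor a ceiling. Loading depends on how hard you induce, most likely because the cells cannot make pigment as fast as protein. Even a poorly loaded sample looks blue.

Have the students use denaturing LC-MS, add up the scans containing either species, and deconvolute. If both ionize alike, the heavier peak's share of their combined intensity is the loaded fraction. Doubling it gives chromophores per dimer.

Also grow a culture at 0.002% arabinose. There the pattern should flip, with over four fifths of chains loaded and many dimers carrying two. For an almost fully loaded sample, shake that protein at 40 µM with 400 µM biliverdin for 24 hours at 37 °C in PBS with 10% fetal bovine serum. Repeat the nickel purification and remeasure.

These ratios have little replication behind them, so inject your own batch before finalizing the sheet.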